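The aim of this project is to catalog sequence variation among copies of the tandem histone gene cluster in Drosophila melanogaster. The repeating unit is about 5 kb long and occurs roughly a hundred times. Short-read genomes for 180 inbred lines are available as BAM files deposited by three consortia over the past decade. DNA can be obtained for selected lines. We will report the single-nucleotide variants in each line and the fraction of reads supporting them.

Rebuild every genome alignment with one validated pipeline before collecting histone reads. The deposited alignments have already determined whether each read belongs to the array or to similar sequence elsewhere. Moving the collected reads onto a single unit would carry forward both losses and contaminants, even if all three consortia used nominally equivalent aligners.

1. Recover paired FASTQ from the archives, or from entire BAMs grouped by read name.
2. For pilot lines from each consortium, map all reads to the whole genome with a fixed aligner, version, options, and reference.
3. Extract within strict array boundaries, including multimapping reads. Realign to one unit and call variants.
4. Score the calls against repeat-specific amplicons by consortium, using F1 = 2TP/(2TP + FP + FN), where the terms are true positives, false positives, and false negatives.
5. If agreement is adequate, apply the unchanged pipeline to all lines, flagging positions that differ among reference copies.

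Support for this approach comes from small human LPA benchmarks, so accuracy in flies is unknown until the pilot is complete. Variants will not be assigned to individual copies.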